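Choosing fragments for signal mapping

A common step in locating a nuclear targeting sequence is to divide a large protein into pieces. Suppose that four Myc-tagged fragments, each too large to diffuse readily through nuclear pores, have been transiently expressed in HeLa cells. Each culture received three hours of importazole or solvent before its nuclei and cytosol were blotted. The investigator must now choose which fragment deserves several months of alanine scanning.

Most people would pick the fragment whose nuclear band fades most. However, importazole can deplete plasmid-expressed proteins within hours, so that fragment may merely have become scarcer. Demanding a stronger cytosolic band is no remedy, since even true cargo can lose cytosolic signal.

Choose instead by whether the nucleus loses disproportionately. Run a non-nuclear Myc protein from the same promoter, with and without drug. Its cytosolic band gauges the general decline, and its nuclear band marks background. Verify fraction purity, then normalize nuclear Myc to lamin and cytosolic Myc to GAPDH. Divide the proportion of nuclear signal retained under drug by the proportion of cytosolic signal retained.

Scan a fragment only if this quotient stays below one across three or more independent experiments, its nuclear signal is well above background, and the control shows no matching nuclear loss.

The depletion is documented for few proteins and is not seen in every laboratory. Fragments may also differ from the control in stability, so compare treated and untreated whole lysates for every construct before committing.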